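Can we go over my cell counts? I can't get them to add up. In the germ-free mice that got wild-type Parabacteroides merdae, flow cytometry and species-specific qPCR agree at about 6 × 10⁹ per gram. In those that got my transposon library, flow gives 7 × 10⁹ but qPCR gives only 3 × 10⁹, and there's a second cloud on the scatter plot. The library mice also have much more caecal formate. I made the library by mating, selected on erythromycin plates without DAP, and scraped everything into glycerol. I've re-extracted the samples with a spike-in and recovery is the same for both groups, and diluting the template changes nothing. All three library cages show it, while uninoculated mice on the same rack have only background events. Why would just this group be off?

Your library stock most likely contains a second organism. Flow counts everything while qPCR sees only P. merdae, so the missing 4 × 10⁹ per gram would be your second cloud. Your checks exclude extraction and inhibition, and three affected cages beside clean controls point to the inoculum.

My first suspect is E. coli from the mating, which would also explain the formate through mixed-acid fermentation. Omitting DAP stops an auxotrophic donor growing, but cells can survive on crowded plates and get scraped up, and erythromycin does little against E. coli. Reaching these numbers would require cross-feeding or a donor culture containing DAP-independent cells. The other good candidate is an erythromycin-resistant contaminant, such as Enterococcus or another anaerobe. Altered mutant morphology is much less likely to produce all three findings.

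Streak the library stock, wild-type stock and caecal material aerobically on blood agar and on LB with and without DAP. P. merdae won't grow in air, so overnight colonies reveal the intruder, and growth only with DAP indicates a still-auxotrophic donor. Identify colonies by MALDI-TOF or 16S sequencing, and test your donor stock without DAP too. Meanwhile, run an E. coli qPCR on your existing DNA, and gate the clouds separately to see whether the original one matches 3 × 10⁹. If culture and E. coli qPCR are negative, use 16S amplicon sequencing to look for an anaerobe.

For E. coli, replate the library anaerobically on erythromycin plus 200 µg/ml gentamicin, after checking that your strain tolerates it. Aim for at least ten colonies per unique mutant, then confirm purity and resequence to check diversity. If the contaminant resists that selection, rebuild from verified single colonies.

If contamination is confirmed, these mice were co-colonised, so you can't attribute the formate to your mutants, and that arm needs repeating. Keep the samples, since the insertion data may still tell you about fitness with a competitor present.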